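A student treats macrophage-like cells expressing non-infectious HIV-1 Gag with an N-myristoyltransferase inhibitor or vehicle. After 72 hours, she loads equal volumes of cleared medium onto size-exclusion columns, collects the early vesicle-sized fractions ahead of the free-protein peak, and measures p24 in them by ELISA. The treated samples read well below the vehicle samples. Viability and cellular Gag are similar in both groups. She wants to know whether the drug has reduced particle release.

Question 1. When can a p24 ELISA misrepresent particle release after this kind of treatment?

Answer. It can do so when the sample contains both particles and free antigen, as whole medium does. Gag lacking myristate cannot assemble properly but may still exit cells in soluble form, so total p24 can rise while particle output falls.

Question 2. Does that concern affect her measurement?

Answer. It does not. She assayed the early column fractions, which contain particles, whereas soluble Gag elutes later with other free proteins. Her readings already represent particle-associated Gag, and she does not need to add a pelleting step.

Question 3. How should she calculate and interpret the effect?

Answer. She should multiply each concentration by its pooled fraction volume, divide the treated amount by the matched vehicle amount, and summarize that ratio across independent experiments. The lower value can be read in the ordinary way, as reduced particle release. Similar viability and cellular Gag argue against cell loss or reduced expression as the explanation.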